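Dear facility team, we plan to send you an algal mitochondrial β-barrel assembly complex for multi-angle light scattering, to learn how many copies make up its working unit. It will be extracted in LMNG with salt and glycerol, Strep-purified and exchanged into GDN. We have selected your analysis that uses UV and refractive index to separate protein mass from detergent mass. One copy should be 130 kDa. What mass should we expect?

Bound detergent is the usual concern, but your chosen analysis accounts for it.

What remains is that you are inferring organization in a membrane from particles removed from it. Freed proteins can acquire new partners during purification, and a mass carries no record of when a contact formed. Fungal complexes of this family make artificial, oppositely oriented pairs through their barrel edges. If yours does too, we would see material near 260 kDa, perhaps alongside 130 kDa, and you might wrongly report a functional dimer.

Please make two preparations. Keep one as planned, and add 200 mM arginine to the other from solubilization through affinity elution, correcting the pH. Both can go through size exclusion without it. This treatment promotes single fungal complexes, probably by discouraging nonspecific association, but is unproven for yours. Other additives can be shortlisted by following aggregation and unfolding during heating, then tried at extraction.

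A shift toward 130 kDa would show that the pairing depends on the buffer, although a native dimer could also be disrupted, so the working unit needs confirmation in membranes. Before shipping, compare both final samples by blue-native PAGE and verify their subunits by SDS-PAGE.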